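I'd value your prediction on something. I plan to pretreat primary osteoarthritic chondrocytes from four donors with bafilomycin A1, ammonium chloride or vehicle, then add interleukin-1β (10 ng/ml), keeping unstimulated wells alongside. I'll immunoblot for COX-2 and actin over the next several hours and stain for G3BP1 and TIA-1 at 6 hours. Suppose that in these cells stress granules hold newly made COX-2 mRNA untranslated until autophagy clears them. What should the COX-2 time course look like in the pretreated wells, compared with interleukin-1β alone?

COX-2 protein should appear later and stay lower in the pretreated wells. With interleukin-1β alone, I'd expect a lag while the message sits in granules, followed by a rising band as they clear. With either inhibitor, that lag should lengthen, and the band may remain faint throughout your time course. Actin should stay steady, and unstimulated wells should show little COX-2.

Both compounds raise lysosomal pH and stall autophagic degradation. On your premise, the granules then persist and keep the message away from ribosomes, so at 6 hours you should also see more G3BP1 and TIA-1 double-positive puncta than with the cytokine alone.

Could the inhibitors instead lower COX-2 by stopping its induction? That would require interleukin-1β signalling to depend heavily on acidic compartments, as signalling by endosomal Toll-like receptors does. But the interleukin-1 receptor recruits MyD88 and the IRAKs at the cell surface, activating NF-κB and p38 within minutes, without needing acidification. You are also adding mature cytokine at a dose that is generally saturating, so modest changes in receptor trafficking are unlikely to cut transcription much. I'd expect the message to be induced in all the stimulated wells.

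The four donors will probably differ in amplitude and timing, so compare each with its own vehicle series. The delay should run in the same direction with both inhibitors, with some late protein appearing if the block is incomplete.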